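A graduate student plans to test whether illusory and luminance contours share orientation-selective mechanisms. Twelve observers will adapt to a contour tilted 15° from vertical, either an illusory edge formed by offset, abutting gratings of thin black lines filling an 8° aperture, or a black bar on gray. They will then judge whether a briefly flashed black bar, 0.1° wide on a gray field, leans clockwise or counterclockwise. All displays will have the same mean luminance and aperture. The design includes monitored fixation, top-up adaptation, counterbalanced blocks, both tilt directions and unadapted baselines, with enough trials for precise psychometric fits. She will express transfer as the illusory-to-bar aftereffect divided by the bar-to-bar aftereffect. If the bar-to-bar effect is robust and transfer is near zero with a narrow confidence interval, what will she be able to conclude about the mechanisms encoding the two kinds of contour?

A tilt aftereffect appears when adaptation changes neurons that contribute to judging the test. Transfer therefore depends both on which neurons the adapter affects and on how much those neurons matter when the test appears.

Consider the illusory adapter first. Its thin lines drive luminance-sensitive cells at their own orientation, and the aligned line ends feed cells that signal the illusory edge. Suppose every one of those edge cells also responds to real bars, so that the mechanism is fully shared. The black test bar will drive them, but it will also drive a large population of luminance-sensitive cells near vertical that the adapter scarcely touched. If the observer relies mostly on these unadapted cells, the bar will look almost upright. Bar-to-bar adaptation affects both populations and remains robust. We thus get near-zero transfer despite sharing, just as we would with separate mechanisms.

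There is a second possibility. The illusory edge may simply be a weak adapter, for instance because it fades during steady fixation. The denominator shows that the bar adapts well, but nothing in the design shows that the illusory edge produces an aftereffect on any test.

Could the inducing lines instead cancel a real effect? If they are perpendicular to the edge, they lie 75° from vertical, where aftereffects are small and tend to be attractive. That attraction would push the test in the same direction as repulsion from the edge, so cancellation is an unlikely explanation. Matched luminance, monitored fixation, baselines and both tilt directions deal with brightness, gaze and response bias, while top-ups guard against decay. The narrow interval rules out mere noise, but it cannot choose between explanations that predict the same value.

Is contour type even the only thing that changes between adapter and test? In the bar-to-bar condition, both displays are plain gray. In the illusory condition, the observer adapts to a field full of lines and is then tested on an empty one. Neurons respond differently depending on what surrounds a contour, so adaptation acquired in one context may be only partly expressed in another. Equal mean luminance does not remove that difference, and her ratio preserves it, since only the denominator has matching backgrounds.

She therefore could not conclude that the mechanisms are separate. The change of background might be hiding real transfer.

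I would have her draw the test bar among lines with the inducers' orientation, width and spacing, but without offsets, and compare that with the gray test in the same observers. Each background needs its own unadapted baseline, because the lines could bias apparent tilt. Weak drive or a small shared population might keep the effect modest, but reliable transfer on the lined background would show that her original null did not mean separate encoding.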